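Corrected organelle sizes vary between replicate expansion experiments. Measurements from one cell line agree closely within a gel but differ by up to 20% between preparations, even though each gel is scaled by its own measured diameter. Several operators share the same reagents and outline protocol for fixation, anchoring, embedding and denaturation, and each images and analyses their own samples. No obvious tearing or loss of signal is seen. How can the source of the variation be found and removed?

The likeliest source is the expansion factor assigned to each gel. Operators may use different starting diameters, or measure before the gel shrinks in residual salt or dries during mounting. Next come differences in calibration and analysis, then real differences in organelle expansion caused by fixation, anchoring or denaturation.

Start with existing data. Have one person reanalyse all the raw images blind, using one script and verified pixel sizes. If the spread disappears, it was the analysis. Otherwise, compare corrected nuclear widths. If they vary in step with the organelles, suspect the scale factor, whereas organelles varying alone suggest preparation.

Then have each operator process two or three coverslips from one jointly fixed batch, imaging the same cells before and after expansion. If scaling by registered landmarks removes the spread, gel measurement was responsible. If it persists, exchange gel halves before denaturation to separate that step from anchoring and embedding. If even diameter-scaled results now agree, look at fixation or culture conditions.

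For routine work, use landmark scaling, wash in fresh deionised water until size plateaus, and image in a covered chamber. Specify exact times and temperatures, checking denaturation temperature in the liquid itself. If you anchor in a separate methacrolein step, overrunning by ten minutes can leave dense structures such as centrioles under-expanded, so start with 0.1% for 7–10 minutes at 37 °C and confirm the timing for your organelle with a short time course. Include a shared reference sample in each run, spread conditions across operators, and treat each preparation as one replicate.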